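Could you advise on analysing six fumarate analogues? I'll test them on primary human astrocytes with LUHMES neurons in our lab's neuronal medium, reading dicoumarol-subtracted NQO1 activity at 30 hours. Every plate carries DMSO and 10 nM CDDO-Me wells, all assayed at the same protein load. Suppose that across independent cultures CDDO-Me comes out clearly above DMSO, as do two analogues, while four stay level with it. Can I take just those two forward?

Your CDDO-Me wells respond in the very cultures, medium and assay used for the analogues, and that settles it. Flat readings are suspect when known Keap1-directed activators are flat too, as happens in LUHMES co-cultures in Advanced DMEM/F12 neuronal medium, which also elevates basal astrocyte NQO1. In the case you describe, the system plainly has room to show induction.

Normalize each analogue to its plate's DMSO and report the means with confidence intervals. Record the four as giving no detectable induction at that dose and time, and advance the other two.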